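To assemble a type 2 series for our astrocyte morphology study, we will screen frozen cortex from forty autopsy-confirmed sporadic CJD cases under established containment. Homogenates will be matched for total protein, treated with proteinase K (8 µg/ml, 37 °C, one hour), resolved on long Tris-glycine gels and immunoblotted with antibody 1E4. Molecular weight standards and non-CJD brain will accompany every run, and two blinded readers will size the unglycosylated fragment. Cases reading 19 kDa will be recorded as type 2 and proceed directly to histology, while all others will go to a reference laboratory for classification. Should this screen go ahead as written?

Which mistake would hurt this series? A missed type 2 case goes to the reference laboratory and is recovered. A wrong 19 kDa call goes straight to histology. So I need to know whether anything besides pure type 2 can give that reading.

Could the gel mislead? Long gels, standards and blinded readers should separate 19 from 21 kDa. Could normal prion protein survive digestion? It might at this dose, but the non-CJD lane should reveal that.

Does the band faithfully report the type, then? Its size depends on where proteinase K stops cutting. Type 1 is trimmed mainly to residue 82, and type 2 to residue 97. That distinction assumes thorough digestion, and 8 µg/ml is well below customary typing doses. Mild digestion leaves a mixture of fragments, including some that stronger treatment would destroy. Type 1 tissue could therefore contain a minor species near 19 kDa.

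Would a minor species matter? With 1E4, I think it could. Its epitope begins around residue 97, and it favours fragments cut near there over the longer type 1 form. A small amount of short fragment could dominate the blot while abundant type 1 looks faint. True mixed cases are also common, and could look like pure type 2 for the same reason.

Would anyone notice? Probably not. Non-CJD brain lacks the abnormal protein that produces these fragments. Both readers would correctly size a misleading band, and no known type 1 sample is there to challenge it.

I would not run the screen as written. I see a substantial risk of admitting type 1 or mixed cases, though I cannot put a rate on it. Confirm every 19 kDa case before histology using conventional strong digestion and 3F4, which detects both types. Run known type 1 and type 2 brain alongside.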